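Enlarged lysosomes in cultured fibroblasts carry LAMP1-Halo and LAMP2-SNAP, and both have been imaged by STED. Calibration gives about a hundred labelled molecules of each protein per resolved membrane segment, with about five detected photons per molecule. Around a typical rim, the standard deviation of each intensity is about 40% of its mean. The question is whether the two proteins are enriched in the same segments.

Each intensity comes from two random processes, labelling and photon detection. Let a segment hold on average n labelled molecules, each yielding b photons. Under Poisson counting, labelling contributes a relative variance of at most about 1/n, and detection adds 1/(nb).

Independent noise increases each channel's variance without increasing their covariance. Since Pearson's r divides covariance by both standard deviations, observed r ≈ true r × √(q1 × q2), where q is the real fraction of each variance.

When n approaches one, chance dominates and r collapses. Such a scarce partner is better measured by confocal GFP, with Halo and STED given to the membrane marker.

Here n is 100 and b is 5, so noise contributes about 0.01 + 0.002 = 0.012. Total relative variance is 0.4² = 0.16. Each q therefore exceeds 0.9, and r shrinks by less than a tenth.

Ordinary dual STED analysis is appropriate. Register the channels, trace each LAMP1 rim, sample both intensities and calculate r. Compare its distribution with circularly shifted profiles, treating lysosome contacts separately.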